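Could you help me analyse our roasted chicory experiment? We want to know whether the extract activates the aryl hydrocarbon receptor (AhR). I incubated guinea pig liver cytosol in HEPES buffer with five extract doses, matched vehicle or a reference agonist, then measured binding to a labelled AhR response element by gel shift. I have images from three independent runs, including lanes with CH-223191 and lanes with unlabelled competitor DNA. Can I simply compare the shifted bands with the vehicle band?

Most people would first subtract the image background and compare each band with vehicle, and that is the right approach here.

The comparison becomes misleading when AhR is assayed in cells dosed in fresh culture medium. DMEM can itself raise a reporter signal a few hundredfold, and fetal bovine serum dampens this erratically. Short cell exposures are therefore better done in PBS or pure adult human serum, although the two can rank agonists differently. Your reactions contain liver cytosol in HEPES buffer. The receptor never meets culture medium, so you can analyse the runs you have.

1. Choose unsaturated images, because clipped bands understate strong responses.
2. Identify the complex induced by the reference agonist, and confirm that excess unlabelled response element competes it away.
3. Measure that band with an equally sized box in every lane, and subtract the local background.
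4. Divide each corrected intensity by the corrected vehicle intensity from the same gel. If the vehicle band is too faint to measure reliably, calculate percent of reference instead, as 100 × (sample − vehicle)/(reference − vehicle).
5. Plot the response against dose, showing all three runs and their mean. Treat each independent run as one replicate.
6. Examine the CH-223191 lanes. A weaker band supports AhR dependence, although incomplete suppression does not rule it out.

A specific band that grows with dose in each run supports the conclusion that chicory extract converts AhR to its DNA-binding form in this preparation. Report it in those terms, since a gel shift does not measure transcription or show what happens in someone who drinks chicory.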